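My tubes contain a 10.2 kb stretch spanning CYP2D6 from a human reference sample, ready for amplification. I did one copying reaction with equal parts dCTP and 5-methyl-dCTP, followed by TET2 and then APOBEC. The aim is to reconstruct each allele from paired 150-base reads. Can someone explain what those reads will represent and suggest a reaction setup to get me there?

Reads like these originate in a random choice during copying: each cytosine position receives either the plain or the methylated base. TET2 protects the methylated ones, and APOBEC turns the others into uracil, later read as T. Overlapping reads with matching changes therefore trace back to one molecule.

Because that fingerprint is already permanent, it is tempting to amplify with plain dNTPs. At your length, that can produce an empty lane. **Supply 5-methyl-dCTP a second time, during PCR.** It can restore efficient amplification and leaves the fingerprint readable.

Try 100 µM alongside 100 µM dCTP, with the other dNTPs at 200 µM apiece, about 2 mM magnesium and primers at 0.3 µM. Pick a long-range enzyme that handles uracil templates and methylated nucleotides, and primer sites unaffected or predictably changed by conversion. Give each extension 10–15 minutes at 65–68 °C.

This advice rests on limited, qualitative evidence, so load a plain-dNTP reaction in the neighboring lane. Sample both from cycle 15 through 30 and use the earliest sufficient 10.2 kb product.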